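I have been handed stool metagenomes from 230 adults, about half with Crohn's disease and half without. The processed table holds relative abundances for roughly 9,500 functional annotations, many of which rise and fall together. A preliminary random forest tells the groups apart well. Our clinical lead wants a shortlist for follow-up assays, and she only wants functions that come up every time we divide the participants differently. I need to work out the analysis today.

A rushed answer could say that no function is reproducible, when my choice of ranking had emptied the list. A feature only has to miss one cutoff to be lost. I would instinctively reach for SHAP, but it tends to leave fewer unanimous features than averaged Gini importance, sometimes none, at similar accuracy. AUC would give me no warning.

So I will make ten train/test splits and fit 20 forests within each training set, each with its own seed and held-out validation subset. From every forest I will take `feature_importances_`, the normalized sum of each feature's sample-weighted decreases in impurity, 2p(1−p), where p is the case fraction at a node. Then I will average the 20 vectors.

After sorting the averages from high to low, I will join the curve's ends with a line. The point farthest below it is the knee, and I keep everything ranked above that, however many features there are. I will refit on the survivors for up to five rounds, saving lists and median AUC, and tabulating features chosen in ten splits, at least eight, and at least one.

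The best-AUC round is only my starting point. These groups separate easily, so a handful of functions could sustain accuracy while pruning throws out other informative ones. If that list is tiny, I will go back through earlier rounds.

I also need the unanimous list to level off as splits accumulate, and test AUC to stay near the unselected model's. A poor classifier would make the list suspect. Selection inflates validation AUC, and choosing the round by test AUC flatters that too, so confirmation needs another cohort.

Findings differ between labs, so I will compare Gini and SHAP selection frequencies on identical splits. Even if Gini repeats better, I cannot claim its biomarkers are truer.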